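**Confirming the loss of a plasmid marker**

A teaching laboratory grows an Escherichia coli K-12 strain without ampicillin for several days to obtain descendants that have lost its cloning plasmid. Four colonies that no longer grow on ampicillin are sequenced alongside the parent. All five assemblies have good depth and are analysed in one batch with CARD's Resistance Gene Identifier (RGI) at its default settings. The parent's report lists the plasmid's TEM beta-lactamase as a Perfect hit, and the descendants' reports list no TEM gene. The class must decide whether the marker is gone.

An empty result is informative when the search is known to recognise the gene being sought. With RGI, that can be doubtful for unfamiliar variants, particularly in species poorly represented in CARD. A few substitutions may put an intact protein below its bitscore cutoff, in the Loose category that default output omits. In those circumstances, one includes Loose hits, assesses their identity and coverage, and consults a second tool.

Here the parent settles the matter. It carries the very allele that the descendants would have inherited, and that allele scored Perfect with the same software, database and settings. A retained copy would be expected to score the same way, since a few days of growth is most unlikely to alter the protein.

The class should therefore read the default reports at face value. They should record the marker as detected in the parent and not detected in the four descendants, giving the RGI and CARD versions. Together with the loss of growth on ampicillin, this supports the conclusion that the marker has been lost.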